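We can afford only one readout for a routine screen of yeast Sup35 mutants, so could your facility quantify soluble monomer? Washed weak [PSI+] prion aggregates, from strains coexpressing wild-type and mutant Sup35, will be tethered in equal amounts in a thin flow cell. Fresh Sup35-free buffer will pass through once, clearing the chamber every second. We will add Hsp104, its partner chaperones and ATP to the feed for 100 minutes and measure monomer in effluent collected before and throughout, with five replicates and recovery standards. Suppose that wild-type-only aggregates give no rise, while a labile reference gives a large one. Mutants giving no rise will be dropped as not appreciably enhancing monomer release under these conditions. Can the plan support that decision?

The main thing to establish is whether a mutant could release appreciably more monomer yet leave your effluent looking unchanged.

In a closed tube that could easily happen, because released Sup35 can rejoin fibril ends, and mutants may differ in both the number of ends and how readily they add to them. Your chamber, however, clears every second with Sup35-free buffer. Even taking a generous association rate of a million per molar per second and 10 nM fibril ends, recapture would take about 100 seconds, so roughly 99% of released monomer would escape. Reassembly in the collected effluent should also be slow at such dilution, and your recovery standards address losses in handling.

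That same flow dilutes the signal, and tethering or inactive chaperones could prevent release altogether. But the large rise from your labile reference would show that the system can release monomer and that we can detect it. The standards and five replicates will indicate how small a rise we could resolve. A flat wild-type trace would then be a usable baseline, and collecting throughout means that neither an early burst nor a delayed release should be missed.

Could the mutant aggregates differ in ways that distort the comparison? Equal tethered amounts control the starting material, while washing and the initial effluent account for carried-over soluble protein. Some mutants might fragment more readily and shed oligomers that wash away before being dissolved. A monomer readout would miss that, which would matter if you were ruling out fragmentation or prion curing in cells. Your decision concerns only monomer release under these conditions, though, and that is what the effluent measures. Likewise, a mutant that incorporates poorly and leaves the aggregates unchanged would be a true negative for this purpose.

With the reference behaving as you describe, the plan supports dropping mutants that give no rise as not appreciably enhancing monomer release under these conditions. Please go ahead with soluble monomer as your single readout.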